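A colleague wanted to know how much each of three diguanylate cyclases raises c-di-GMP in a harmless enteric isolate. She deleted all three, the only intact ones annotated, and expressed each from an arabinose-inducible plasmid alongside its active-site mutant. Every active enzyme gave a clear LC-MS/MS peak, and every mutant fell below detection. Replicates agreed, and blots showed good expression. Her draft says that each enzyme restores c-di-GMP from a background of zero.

The data support c-di-GMP production by these enzymes, but the background is undetermined. A deletion strain can hold almost as much c-di-GMP as wild type and lose all measurable signal when a dead cyclase is expressed. Interference with remaining enzymes or increased degradation might explain this, and neither good blots nor close replicates exclude them.

She should repeat the experiment with empty vector in both the deletion strain and wild type, keeping arabinose, antibiotic and harvest phase equal. Within the deletion background, active minus empty gives the rise she wants. Inactive minus empty gives the mutant protein's own effect. Her present comparison tests dependence on catalysis and may exaggerate the rise. Nondetects should appear as less than the detection limit.

Any remaining pool warrants a search for pseudogenes retaining a catalytic domain past a premature stop. She can express candidates against empty-vector and domain-deleted controls, then delete the positives and compare each strain with its immediate parent.

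Findings elsewhere are mixed, so she should test both possibilities in her isolate and confirm with a riboswitch reporter.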